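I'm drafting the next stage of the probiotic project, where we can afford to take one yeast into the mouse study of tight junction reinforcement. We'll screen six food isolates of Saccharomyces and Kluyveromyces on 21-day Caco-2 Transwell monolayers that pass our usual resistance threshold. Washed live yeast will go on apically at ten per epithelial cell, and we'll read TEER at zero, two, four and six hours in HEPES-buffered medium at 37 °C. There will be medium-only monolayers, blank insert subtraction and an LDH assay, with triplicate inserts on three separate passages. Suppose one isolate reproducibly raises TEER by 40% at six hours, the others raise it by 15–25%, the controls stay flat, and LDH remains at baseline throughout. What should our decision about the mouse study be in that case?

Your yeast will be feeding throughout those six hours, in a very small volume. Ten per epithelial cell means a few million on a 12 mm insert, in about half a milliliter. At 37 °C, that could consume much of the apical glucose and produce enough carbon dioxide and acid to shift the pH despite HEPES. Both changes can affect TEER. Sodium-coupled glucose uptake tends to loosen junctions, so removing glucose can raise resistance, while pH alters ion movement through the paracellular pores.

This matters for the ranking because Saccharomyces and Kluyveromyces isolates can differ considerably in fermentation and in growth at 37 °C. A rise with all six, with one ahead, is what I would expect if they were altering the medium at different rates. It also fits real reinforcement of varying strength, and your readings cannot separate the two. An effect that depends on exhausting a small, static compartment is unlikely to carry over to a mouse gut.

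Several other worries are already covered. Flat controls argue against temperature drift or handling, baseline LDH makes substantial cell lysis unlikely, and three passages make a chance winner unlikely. But would any control reveal a rise caused simply by having live yeast on the monolayer? Neither the medium-only wells nor the blanks contain any. Besides changing the medium, yeast settle and multiply in the path of the current, and some may stay attached through a rinse. Whichever effect matters, resistance could rise while the junctions stay unchanged or even loosen, and LDH would not show it. We need a readout that does not depend on resistance.

I would therefore choose no isolate on these results. Compare all six by paracellular flux, adding Lucifer Yellow apically with the yeast and following its arrival in the basal chamber against medium-only monolayers. Dye accumulates slowly, so continue beyond six hours, and read the samples in a common buffer so that differences in the medium cannot distort fluorescence. Take forward the isolate that most clearly and reproducibly reduces passage with LDH still at baseline, whatever its TEER rank. If none does, hold the mouse study.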